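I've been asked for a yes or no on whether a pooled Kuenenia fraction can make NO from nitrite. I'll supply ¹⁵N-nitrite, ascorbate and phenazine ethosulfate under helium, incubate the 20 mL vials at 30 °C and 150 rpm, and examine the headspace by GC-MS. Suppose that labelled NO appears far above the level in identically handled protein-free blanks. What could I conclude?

The 150 rpm makes me pause, because motion meant to release a product can also affect the catalyst. In Kuenenia assays, shaking has been seen to reduce activity, for no established reason. That could spoil a rate measurement or make a weak fraction seem empty.

To mislead me, though, it needs a conclusion that rests on the signal's size or absence. Mine would rest on its presence. Lost activity cannot create labelled NO, and the blanks cover any chemistry that shaking encourages.

I could conclude that the pool forms NO from nitrite with these artificial donors, leaving its physiological role open. I'll run it as written and report a clear positive as a yes.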